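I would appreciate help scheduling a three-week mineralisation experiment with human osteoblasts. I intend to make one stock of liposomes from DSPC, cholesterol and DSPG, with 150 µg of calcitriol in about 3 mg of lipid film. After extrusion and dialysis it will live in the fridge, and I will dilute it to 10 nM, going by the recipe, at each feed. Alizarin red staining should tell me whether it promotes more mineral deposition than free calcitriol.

Fix the formulation before the calendar. These DSPC liposomes end up with only about 2% of the calcitriol you add, so your intended 10 nM would be nearer 0.2 nM. You would be comparing two very different doses, even with a batch of acceptable size and charge.

Make the film with DOPC in place of DSPC, adding the calcitriol in ethanol. Hydrate, extrude and dialyse overnight against 400 mL of 10 mM phosphate buffer, pH 7.4, using a 100 kDa cutoff. Expect to keep about 60%, with size and zeta potential largely unaffected.

Next, measure the finished stock by reversed-phase HPLC at 252 nm. The volume for each feed is the target concentration times the culture volume, divided by the measured stock concentration. Whether the drug stays in DOPC liposomes for weeks in the fridge is an open question, so redialyse and reassay an aliquot before feeds from stored stock.

Set up three arms: DOPC liposomes at a measured 10 nM, free calcitriol at 10 nM, and empty liposomes supplying the same lipid.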